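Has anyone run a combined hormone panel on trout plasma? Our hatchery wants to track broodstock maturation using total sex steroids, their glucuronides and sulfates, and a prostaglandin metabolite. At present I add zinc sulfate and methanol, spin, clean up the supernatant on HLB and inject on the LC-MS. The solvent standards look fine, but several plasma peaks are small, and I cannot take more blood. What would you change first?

Digest the plasma before precipitating it, using 0.4 mg/mL proteinase K with 5 mM calcium chloride and shaking for 15 minutes at 37 °C. Your pellet may be taking bound hormones with it, and digestion probably releases them. Resist adding phosphoric acid, which can hurt recovery. Afterwards, precipitate as before and dilute the supernatant to about 25% methanol for HLB.

Evidence is sparse and trout may differ, so try one pool with and without enzyme, alongside an enzyme blank. Judge by raw native peak areas, since internal standard ratios can obscure losses.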